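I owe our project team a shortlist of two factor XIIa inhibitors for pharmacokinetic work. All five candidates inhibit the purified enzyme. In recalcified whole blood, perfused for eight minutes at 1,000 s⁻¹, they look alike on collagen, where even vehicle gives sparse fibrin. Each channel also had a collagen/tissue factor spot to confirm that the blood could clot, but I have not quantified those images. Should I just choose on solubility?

Quantify those tissue factor spots before choosing. Your candidates may tie because collagen offered almost no fibrin to remove. Immobilised tissue factor need not bypass XIIa in these runs, and can reveal a larger absolute reduction.

Calculate vehicle minus treated fibrin coverage per donor and surface. Shortlist mainly on the collagen/tissue factor differences, showing baselines alongside.

Not every laboratory sees this pattern, so first confirm that corn trypsin inhibitor, added at collection to 40 µg/mL, lowers fibrin on your coating. If it fails, retitrate tissue factor and rerun before dropping any candidate.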